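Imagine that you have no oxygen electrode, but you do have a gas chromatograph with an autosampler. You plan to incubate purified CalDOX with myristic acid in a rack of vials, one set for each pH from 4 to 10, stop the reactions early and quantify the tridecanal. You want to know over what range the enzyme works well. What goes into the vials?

Most of you would reach for Davies universal buffer, since one recipe fills the whole rack. But in that mixture purified CalDOX, like LepDOX, has detectable activity only at pH 7, and about ten times less than in Tris. Give these enzymes suitable single buffers and they run close to full speed from pH 6 through 9. Would plain phosphate rescue you? No. At 0.1 M it gives far less activity than acetate or Tris at the same pH.

We know this from oxygen consumption, and your aldehyde comes from the same reaction. Changing detectors won't recover product that the enzyme never made.

So fill your vials from separate 0.1 M stocks: sodium acetate for pH 4 to 6, Tris–HCl for 7 to 9, and glycine–NaOH for 9 to 10. Match temperature, substrate and detergent, check each mixture's pH, and stop while product is still rising linearly. Draw three lines, leaving any gap at pH 9 visible, because that gap is a buffer effect. And for your everyday vial, choose Tris–HCl at pH 7.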